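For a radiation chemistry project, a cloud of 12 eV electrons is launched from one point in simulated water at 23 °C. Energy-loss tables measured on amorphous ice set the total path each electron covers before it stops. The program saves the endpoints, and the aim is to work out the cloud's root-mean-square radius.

A quick calculation using ice elastic values too would overstate the radius, perhaps severalfold. Direction is forgotten over a length 1/(nσ_mt), so a path L yields r² ≈ 2L/(nσ_mt), where n = 33.4 nm⁻³. Ice's momentum-transfer cross section σ_mt is too small, notably below 20 eV, by an energy-dependent factor that defeats rescaling.

Instead, sample liquid-derived mean free paths with their matching angular distributions, giving nσ_mt = (1 − ⟨cos θ⟩)/λ_el. Support varies among laboratories, so verify the radius against radiolysis (7–8 nm), then rerun below 2.5 eV against photoinjection distances.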